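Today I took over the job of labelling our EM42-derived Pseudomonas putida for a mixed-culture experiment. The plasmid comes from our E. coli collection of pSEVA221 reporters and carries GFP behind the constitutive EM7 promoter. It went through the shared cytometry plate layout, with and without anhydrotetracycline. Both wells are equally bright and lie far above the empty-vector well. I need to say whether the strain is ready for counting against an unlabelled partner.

Two matching bright peaks would bother me if this were a TetR/PtetA construct. That cassette can switch properly in E. coli yet run almost flat out on this backbone in this lineage, leaving about 1-fold induction. The evidence is limited and other Tet versions work in P. putida, so I would test the exact plasmid against empty vector, with and without inducer, before relying on one.

My reporter uses EM7, though. It is not under TetR control, so there is no repression to lose and no reason for anhydrotetracycline to change the signal. Equal brightness is what this label should give, and I can leave the construct as it is.

I will omit the inducer and set the GFP gate using pure labelled and unlabelled cultures. Then I will run a known mixture and calculate the labelled fraction as GFP-positive events divided by all cell events. As with any plasmid marker, I will confirm that it is retained for the length of the experiment. After those routine checks, we can start counting.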